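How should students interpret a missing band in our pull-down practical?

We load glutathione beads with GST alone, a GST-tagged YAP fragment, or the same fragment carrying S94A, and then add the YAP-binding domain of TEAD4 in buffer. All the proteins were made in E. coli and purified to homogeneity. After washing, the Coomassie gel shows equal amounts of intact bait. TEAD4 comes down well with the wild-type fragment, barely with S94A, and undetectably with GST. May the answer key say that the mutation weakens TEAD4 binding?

Best answer: That wording is correct. Inside a cell, S94A disturbs association with SRF as well as TEAD. A lost cellular response therefore cannot be blamed on TEAD until you have knocked TEAD down and tested wild-type YAP.

In your tubes, however, purified TEAD4 is the only partner on offer, and the band measures its binding directly. No second factor is present to explain the difference. Have the students compare TEAD4 recovered per amount of bait, using the GST lane as background, and conclude that the substitution weakens the interaction.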